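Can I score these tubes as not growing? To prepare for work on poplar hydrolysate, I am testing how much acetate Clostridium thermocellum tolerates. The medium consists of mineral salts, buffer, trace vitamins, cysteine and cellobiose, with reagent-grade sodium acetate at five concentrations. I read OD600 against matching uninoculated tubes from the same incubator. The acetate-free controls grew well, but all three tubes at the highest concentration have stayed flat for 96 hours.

Yes. Report no detectable growth within 96 hours at that concentration.

A flat trace becomes ambiguous when the medium has color that cells can remove. Real poplar hydrolysate is brown, and both wild-type and tolerant C. thermocellum can lighten it enough to read below an uninoculated blank. Fading can then cancel the turbidity of modest growth, so a verdict of no growth needs each culture's own supernatant as its blank, or a separate biomass measurement.

Your tubes, however, contain pure sodium acetate in a defined medium, and none of those ingredients absorbs appreciably at 600 nm. Cells cannot remove more absorbance than the medium has, so there is nothing here to offset growth. Your uninoculated tubes are the right blanks.

Subtract the matching blank at each time point, calculate the change from time zero, and compare that change with the scatter among replicates. Your controls show that the inoculum was viable. Keep the 96 hours in your conclusion, because an inhibited culture can start growing later.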